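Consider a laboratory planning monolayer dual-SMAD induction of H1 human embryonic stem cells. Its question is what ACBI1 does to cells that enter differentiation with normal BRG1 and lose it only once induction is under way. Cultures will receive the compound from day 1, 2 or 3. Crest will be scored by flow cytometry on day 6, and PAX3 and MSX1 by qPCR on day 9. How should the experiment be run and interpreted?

Most workers would simply induce untreated cells and add the degrader on each chosen day, and here that is the correct design. A 24-hour pretreatment is needed when the aim is to reveal the crest and dorsal shift that ACBI1 can cause, since starts at or after induction miss it. This laboratory, however, is asking about cells that begin differentiation with BRG1 intact. Pretreated cells would not meet that description.

The procedure is as follows.

1. Maintain the cells in TeSR-E8 without compound until induction.

2. On day 0, dissociate them and plate 200,000 single cells/cm² on Matrigel in STEMdiff Neural Induction Medium with SMADi and 10 µM Y-27632. Prepare separate wells for the two harvests.

3. Feed daily with induction medium and SMADi. Introduce 0.5 µM ACBI1 on day 1, 2 or 3, as assigned, and include it in all later feeds. Give control wells vehicle on matching days.

4. On day 6, stain for NGFR, SOX2 and PAX6 and gate them together. Record both the total SOX2/PAX6 double-negative fraction and its NGFR-positive subset. Only the latter counts as crest.

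5. On day 9, extract RNA and express PAX3 and MSX1 relative to the matched vehicle wells.

Crest and both dorsal markers are expected to remain at control levels. A small double-negative population may appear, which is why NGFR belongs in the same gate. Because the compound degrades SMARCA2 and PBRM1 along with BRG1, the findings are described as effects of ACBI1 treatment.

For this question, unchanged markers are a valid answer. The laboratory should run the schedule as planned, state the start day beside each result, and read control-level values as showing that ACBI1 begun at that stage does not induce crest or raise these dorsal markers.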